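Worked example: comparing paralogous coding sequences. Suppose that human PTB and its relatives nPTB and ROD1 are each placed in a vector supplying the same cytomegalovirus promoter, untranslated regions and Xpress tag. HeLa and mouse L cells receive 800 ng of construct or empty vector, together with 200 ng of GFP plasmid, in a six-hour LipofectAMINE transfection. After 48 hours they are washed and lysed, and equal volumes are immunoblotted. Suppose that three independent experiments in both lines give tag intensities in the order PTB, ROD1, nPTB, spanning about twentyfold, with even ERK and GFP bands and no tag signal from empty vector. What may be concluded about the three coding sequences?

Begin with what the constructs share. The promoter, untranslated regions and amount of DNA are the same, so the coding sequence is the variable being tested. All three proteins are detected through the same tag, which makes their band intensities comparable, and the blank empty-vector lane shows that the signal comes from the constructs.

Because equal volumes were loaded, one might ask whether nPTB or ROD1 killed the cells expressing it, leaving fewer to be lysed after washing. To explain the result, roughly 95% of the nPTB-expressing cells would have to be lost. ERK alone might not reveal this, since untransfected cells also contribute to it. GFP, however, is delivered to largely the same cells as the test plasmid and would disappear with them. The GFP bands are even, so neither cell loss nor unequal transfection accounts for a twentyfold gap.

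The same order appears in three independent experiments and in both a human and a mouse line, so it is reproducible and is not peculiar to one host. The blot measures accumulated protein, which reflects mRNA abundance, translation and protein turnover together.

We may conclude that the coding sequences themselves determine how much protein accumulates in these cells. PTB gives the most, ROD1 an intermediate amount and nPTB the least, about twentyfold below PTB.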